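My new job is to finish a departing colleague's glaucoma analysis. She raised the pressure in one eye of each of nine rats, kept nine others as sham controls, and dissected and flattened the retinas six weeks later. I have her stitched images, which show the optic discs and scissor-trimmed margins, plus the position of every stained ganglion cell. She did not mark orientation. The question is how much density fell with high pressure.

Most people would start with cells divided by mount area. But trimming removes sparse periphery, perhaps more from diseased eyes, which raises density and could conceal damage. Totals would mislead me too, because trimming lowers them.

I need the same anatomy from every rat. Lacking orientation marks, I will approximate that with the largest disc-centered radius preserved in all eighteen mounts. Within it, I will divide cells by tissue area, excluding relief cuts, and compare one value per animal. I will show whole-mount densities alongside and claim nothing about retina beyond that circle.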